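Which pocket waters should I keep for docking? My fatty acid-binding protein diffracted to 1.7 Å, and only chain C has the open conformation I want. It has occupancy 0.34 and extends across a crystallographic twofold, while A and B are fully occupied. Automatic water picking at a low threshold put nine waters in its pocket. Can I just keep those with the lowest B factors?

Rebuild C first. Its map also contains its symmetry mate, so a water with a low B factor may really be that mate's protein density.

After excluding twinning, incorrect symmetry and missed superlattice spots, triple an axis along which C, its mate and a vacancy can pack without clashes under the same space group. Supposing that is a, reindex to (3h, k, l). Include three translated copies of A and B and one C, all fully occupied.

Above all, generate free-R flags for the unmeasured reflections as well, preserving existing flags. REFMAC5 then fills those map terms from the model, which untangles C from its mate. Rebuild the pocket, regenerating the A and B duplicates each round and refining with NCS restraints.

This adds no observations and has had little testing. Unbuilt waters look faint, and difference peaks recur in all three subcells, so assign them by hydrogen bonding.

Collapse to the real cell with C and its waters at 0.33, and refine once against the original data. Check R-free and difference density, then dock using the waters that remain convincing.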